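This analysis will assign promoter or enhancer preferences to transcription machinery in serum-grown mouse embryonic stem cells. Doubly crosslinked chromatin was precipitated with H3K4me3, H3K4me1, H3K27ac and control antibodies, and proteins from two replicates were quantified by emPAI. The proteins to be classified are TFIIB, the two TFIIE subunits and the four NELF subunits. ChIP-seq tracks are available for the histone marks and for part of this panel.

A hasty table can mislabel promoter proteins as enhancer binders when they spread across repressed regions. Recovery reflects the marks on all occupied fragments, so Polycomb proteins, whose domains can carry little of either methylation mark, tend toward ties, with PRC2 slightly favoring H3K4me1.

This panel contains no PRC1 or PRC2 subunit. Its members concentrate near sites of active transcription initiation and pausing, so the marks on their fragments should represent the elements they bind. We will therefore use the ordinary higher-score rule, with no Polycomb flags.

1. Replicate emPAI values will be averaged. Proteins reaching at least five times their control value will be retained.
2. A higher H3K4me3 score will give a promoter call, and a higher H3K4me1 score will give an enhancer call. The ratio of H3K4me3 to H3K4me1 will accompany every entry.
3. Clear differences will be accepted as preferences. Any nearly equal pair will be listed as ambiguous, without inferring either repression or binding to both kinds of element.
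4. Activity will be ranked roughly by dividing H3K27ac emPAI by the greater of the two methylation scores. Only proteins with emPAI of about 0.1 or more will be ranked.
5. For panel members with ChIP-seq, binned signal will be correlated with each mark, and both marks will be examined over the bound regions and several kilobases on either side. Agreement will be reported by class. The margins of any incorrect calls will guide the ambiguity threshold, since no general value has been established. A second calculation excluding Polycomb would be identical and is unnecessary.

The final table will give each protein's mean scores, ratio, call and activity rank. Each call will describe a preference and will not imply that the protein is absent from the other kind of element.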